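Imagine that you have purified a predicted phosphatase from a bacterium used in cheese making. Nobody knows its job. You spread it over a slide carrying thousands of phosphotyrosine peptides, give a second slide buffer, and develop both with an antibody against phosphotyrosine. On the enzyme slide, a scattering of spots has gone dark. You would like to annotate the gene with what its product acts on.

What have you actually measured? You have measured less antibody binding. Perhaps the phosphate is gone, perhaps your protein is sitting on it, or perhaps a contaminant changed the peptide. All three can be selective and repeatable, so we have to tell them apart.

First, and above all, run an inactive mutant beside buffer and active enzyme, matching the protein concentrations. For each well-stained peptide, loss is one minus the ratio of treated signal to buffer signal. The mutant may darken even more spots than the working enzyme. Don't just subtract those, because a cysteine mutant can grip a real substrate.

Second, repeat with an inhibitor, say 100 micromolar orthovanadate, and separately with 600 micromolar soluble phosphopeptide. The spots should stay bright. However, both can also keep the active site from binding the slide, so masking remains possible.

Third, use an antibody against your enzyme. If the hits light up, protein has stayed behind.

Fourth, strip the slides before staining for phosphotyrosine. Use 6 molar urea for twenty minutes, 3 molar for another twenty, and then water, on the buffer slide too. If signal comes back, it was hidden. If it stays away, that supports a chemical change.

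Fifth, look for product itself. Take soluble versions of your best hits, a non-hit chosen at random and a known substrate. Stop reactions at several times with 1 percent trifluoroacetic acid, and measure phosphorylated and dephosphorylated peptide by HPLC. Hits should give product, and the non-hit should give none. There is no general false-positive rate to lean on, so this is how you check yours.

Sixth, measure initial rates at concentrations spanning KM, fit v = kcat[E][S]/(KM + [S]), and compare kcat/KM with related enzymes. A slide only ranks what you printed. If even the winner is slow, let structural relatives suggest non-protein substrates, such as phosphorylated metabolites.

Until the controls are in, you have candidates, and any motif is tentative.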